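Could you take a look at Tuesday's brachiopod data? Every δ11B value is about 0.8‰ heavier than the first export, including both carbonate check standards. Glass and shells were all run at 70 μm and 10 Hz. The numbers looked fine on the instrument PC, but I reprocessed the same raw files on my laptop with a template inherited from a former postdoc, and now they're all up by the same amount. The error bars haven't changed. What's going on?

Most likely the template assigns a different δ11B value to your bracketing glass. Published values for the NIST glasses differ by enough to explain this, and changing that number shifts everything equally without touching the errors.

Compare the reference material entries on both computers, including whether 610 or 612 is selected. If the laptop's value is about 0.8‰ higher, that's your answer. If it's stored as 11B/10B, look for a difference of about 0.003, and check that both use the same SRM 951 ratio to convert to delta.

If those match, look for a fixed carbonate offset or secondary normalisation left over from the postdoc's sessions, and switch it off. Failing that, follow one spot through both reductions, from background-corrected ratio to final delta, and see where they part company.

Keep the first export for now, provided its check standards match their accepted values. Then correct a copy of the template, reprocess, and record the glass value and its source with the data. Nothing needs rerunning, but do revisit anything else processed with that template.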